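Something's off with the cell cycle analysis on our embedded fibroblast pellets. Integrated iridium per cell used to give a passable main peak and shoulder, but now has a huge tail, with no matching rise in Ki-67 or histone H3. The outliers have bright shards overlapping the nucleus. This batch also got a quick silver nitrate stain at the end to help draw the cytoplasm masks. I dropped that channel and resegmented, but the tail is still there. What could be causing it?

The likeliest cause is the silver step. Even brief, dilute silver nitrate after an iridium intercalator can form flakes containing both metals, which fits shards without extra H3 or Ki-67. Leftover buffer chloride may contribute, but the mechanism is uncertain. Dropping the silver channel can't help, because the excess counts are in the iridium channel and still get summed into each nucleus.

The quickest check is to overlay raw silver, iridium and H3, including cell-free areas. Per-cell mean iridium should track H3, whereas shared flakes make it correlate with silver.

- If the shards contain silver and iridium but no H3, blame the counterstain. Omit it and draw cytoplasm with vimentin or a membrane marker such as CD44. Extra washes, dilution or reversing the order aren't established fixes. If you need silver, first compare spare sections given iridium alone, silver alone and both, washing with ultrapure water before silver and starting near 10 µM. Accept the combination only if flakes are absent and the nuclear pattern is preserved.
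- If they contain iridium alone, suspect aggregated or dried intercalator. Use a fresh, fully thawed and spun aliquot, keep the section wet during staining, and finish with a water rinse.

Check both iridium isotopes too, if this is mass-based imaging. Real iridium, including that in flakes, gives a 193 to 191 ratio of about 1.7, whereas a very different ratio suggests interference or detector saturation.

To confirm, stain adjacent sections with and without silver, using the same intercalator dilution. If only the silver section has the tail, you have your answer. I'd recut rather than try stripping the deposits, which may alter the DNA signal too.

For this batch, mask the shards by shape and silver signal, expand the mask by a pixel or two, and exclude every nucleus it touches. Don't simply trim the tail or subtract silver, as either can distort real G2/M cells. Report the fraction excluded and compare the remaining histogram with an earlier batch, remembering that larger nuclei are more likely to be hit.

Sectioning cuts through nuclei and blurs DNA content anyway, so adding an IdU pulse and phospho-H3 next time would give you firmer phase calls.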